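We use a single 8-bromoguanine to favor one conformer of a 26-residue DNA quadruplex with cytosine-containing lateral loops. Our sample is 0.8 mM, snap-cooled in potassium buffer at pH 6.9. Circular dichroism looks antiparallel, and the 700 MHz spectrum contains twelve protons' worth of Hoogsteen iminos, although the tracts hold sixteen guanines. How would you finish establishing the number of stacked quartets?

Your spectrum could conceal a fourth quartet. Paired loop cytosines stacked against it may switch protonation states at a rate that erases its four iminos, and even subzero temperatures may not halt the motion.

Keep the sample folded, skip any further annealing, and collect about seven spectra spanning pH 4.5–9.4, with three below 6. At maximum imino intensity, integrate your conformer's Hoogsteen signals against a resolved single proton and divide by four. How widely this happens is unknown, so require steady aromatic conformer ratios across the series and cyclic H1–H8 NOEs for every quartet.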